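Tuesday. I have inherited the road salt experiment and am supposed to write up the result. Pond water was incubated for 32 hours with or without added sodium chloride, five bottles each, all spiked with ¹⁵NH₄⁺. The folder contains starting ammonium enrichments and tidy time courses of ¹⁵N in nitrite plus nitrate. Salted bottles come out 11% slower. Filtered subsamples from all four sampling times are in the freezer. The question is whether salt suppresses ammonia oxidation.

Ammonium in pond water is continually consumed and replaced from unlabeled organic matter, so its ¹⁵N fraction, F, drifts downward after spiking. What I have is roughly the true rate multiplied by mean F over starting F.

Could that account for 11%? Suppose salt-stressed plankton release extra ammonium. If F declined exponentially to 80% of its starting value in controls and 60% with salt, the multipliers would be about 0.90 and 0.78. I would see roughly 13% suppression with identical oxidation. All five bottles would agree, and I would hardly notice the curvature.

So the freezer comes before the writing. I will have ammonium's F measured in every subsample, average it over time for each bottle, and divide that bottle's product slope by the result. Then I will compare treatments again.

If too little ammonium remains to analyze, I will request a repeat with parallel ¹⁵NO₂⁻ bottles, which measure oxidation through incoming unlabeled nitrite. For now, my draft can only say that apparent rates differ, through either oxidation or label dilution.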